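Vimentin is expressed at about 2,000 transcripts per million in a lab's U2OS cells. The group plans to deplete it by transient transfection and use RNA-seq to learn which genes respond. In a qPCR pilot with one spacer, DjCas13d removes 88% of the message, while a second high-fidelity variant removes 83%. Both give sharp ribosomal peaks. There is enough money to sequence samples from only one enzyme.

**1. Why not simply take the strongest knockdown with intact RNA?**

Abundant targets activate more Cas13d to cut bystander RNAs. DjCas13d can thereby shift hundreds of genes while rRNA looks normal.

**2. What should be sequenced?**

Because vimentin is abundant, sequence hfCas13d samples with targeting and non-targeting guides. Expect similar depletion and far fewer spurious changes.

**3. Is that guaranteed?**

No, reports from different labs disagree. First co-express an untargeted fluorescent reporter with each enzyme. Reproducibly lower signal with the targeting guide than with the non-targeting guide suggests bystander cutting.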